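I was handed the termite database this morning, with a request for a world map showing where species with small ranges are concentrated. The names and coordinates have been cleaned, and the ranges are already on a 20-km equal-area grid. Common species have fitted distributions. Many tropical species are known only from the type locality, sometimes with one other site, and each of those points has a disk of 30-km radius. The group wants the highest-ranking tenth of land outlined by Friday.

My first instinct is to total 1/A per cell, with A as range area. But a termite collected once probably lives well beyond its disk, so I would be piling enormous weight wherever a taxonomist happened to dig.

Could I floor A at two disks? That termite would still outweigh a species covering 100,000 km² about 18 times. I need damping on the scale of plausible true ranges, so I will keep every species and begin with 1/(A + 60,000 km²). The advantage then drops to 2.5, while remaining about 17 over a species covering a million km².

That constant is only a visual rule of thumb from ants. I will also map 0, 5,000, 15,000, 30,000 and 120,000 km², since a few neighboring small values could all share the same false spots. I want the lowest one that largely clears the lone disks around field stations and spares small centers with solid documentation. Friday's figure should flag the centers that come and go, with smoothed record density alongside to show where effort may still be responsible.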